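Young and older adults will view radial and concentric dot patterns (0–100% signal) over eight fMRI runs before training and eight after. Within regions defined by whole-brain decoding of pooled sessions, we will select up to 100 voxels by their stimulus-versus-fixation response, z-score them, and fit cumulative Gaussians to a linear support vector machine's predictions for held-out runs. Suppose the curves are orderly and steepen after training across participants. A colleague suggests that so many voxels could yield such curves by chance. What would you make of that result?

My first thought is that a hundred voxels certainly give a linear classifier room to fit noise in its training runs. But these curves come from held-out runs, where chance correlations learned elsewhere have no reason to recur. With no stimulus information, the proportion classified as concentric would wander around a flat line. A cumulative Gaussian can be fitted to that, but the fit cannot put the underlying points in order. For chance to explain the result, independent noise would have to line up with signal level, and do so more strongly after training, across participants. That is very unlikely, and adding uninformative voxels usually flattens such curves.

I next wonder whether the held-out runs leak into selection. Choosing voxels by stimulus versus fixation does not ask which pattern they prefer, so with balanced conditions it gives essentially no advantage. Ordinary z-scoring does not use the category labels either. Defining the regions by decoding the same data is less independent, and could make absolute performance somewhat optimistic. However, the regions come from both sessions pooled, with eight runs each, so lucky noise before training is favoured just as much as lucky noise afterwards. The voxels are then chosen on a different criterion. To manufacture the result, the remaining bias would have to be both substantial and consistently larger after training, and I see no reason for that here. Defining regions from separate participants or training folds would matter mainly if I wanted unbiased absolute slopes.

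I would therefore take the result as real evidence that activity in these regions tracks the radial versus concentric stimuli, and distinguishes them more sharply after training. I would tell the colleague that testing on held-out runs already addresses the number of voxels, and that overfitting does not plausibly explain orderly curves that steepen across participants.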